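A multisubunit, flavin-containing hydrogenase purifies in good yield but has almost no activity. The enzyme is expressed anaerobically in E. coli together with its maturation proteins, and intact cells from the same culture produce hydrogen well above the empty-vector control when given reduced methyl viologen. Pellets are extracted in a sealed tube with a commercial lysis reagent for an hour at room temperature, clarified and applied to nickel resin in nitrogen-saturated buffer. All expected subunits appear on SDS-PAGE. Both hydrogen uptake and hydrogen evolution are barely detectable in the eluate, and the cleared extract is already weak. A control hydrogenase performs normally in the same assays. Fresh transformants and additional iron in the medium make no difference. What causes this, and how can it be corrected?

The enzyme is most likely being inactivated during extraction, and I would replace the commercial reagent with cold sonication in buffer containing DTT and FMN. Active cells show that maturation works, while the weak extract places the loss before the column. Three causes are possible, so change the method and buffer together.

1. The reagent may damage the complex. An hour in detergent can leave a multisubunit hydrogenase nearly inactive while the gel looks normal. Instead, use 50 mM Tris at pH 7.5 with 150 mM NaCl, 25 mM imidazole, 1 mM DTT, 5% glycerol, lysozyme and DNase I. Sonicate below 10 °C at about 20% amplitude, 5 seconds on and 5 off, until protein release plateaus. An anaerobic French press, or lysozyme with freezing and thawing, is an alternative.
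2. Oxygen may be getting in. Sealing a tube does not remove oxygen dissolved in the reagent. Use a glovebox if available, but nitrogen-saturated buffers and argon over the pellet, suspension and extract can suffice. Keep the probe submerged and load centrifuge tubes anaerobically. Some hydrogenases keep their activity better with dithionite, so compare buffers with and without 2 mM fresh dithionite. Check that your nickel resin tolerates it.
3. Flavin may be washing out. Include 2 mM FMN during lysis and 5 to 10 µM afterwards, or the appropriate flavin, although its loss usually affects NAD-linked activity more than viologen activity.

To distinguish these, split one pellet between your current method, degassed reagent and sonication, matching the additives in the last two. Compare methyl viologen-driven hydrogen evolution per amount of cells, before and after clarification. Rescue by sonication alone implicates the reagent or the warm incubation, while rescue in both new conditions implicates oxidation or cofactor loss.

If all three fail, assay the resuspended pellet before lysis to check for damage during harvesting or storage. Start with fresh cells, as the inactive eluate is unlikely to recover.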